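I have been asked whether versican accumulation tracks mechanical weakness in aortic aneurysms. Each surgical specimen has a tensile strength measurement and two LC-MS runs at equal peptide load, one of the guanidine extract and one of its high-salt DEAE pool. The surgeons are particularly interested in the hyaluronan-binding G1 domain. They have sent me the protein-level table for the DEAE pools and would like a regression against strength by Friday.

I need the right predictor before fitting anything. Aneurysm proteases release G1 fragments without glycosaminoglycans, and these elute before the high-salt pool. Proteoglycans gain only about threefold overall, too little to offset that loss, so I expect weaker G1 there than in the extract. A heavily cleaved wall could therefore look G1-poor. Protein totals won't warn me, because rising C-terminal G3 can mask falling G1. I'll sum G1 peptides from the unfractionated runs and regress strength on those. Since this expectation rests on few patients, I'll also check each domain's pool-to-extract ratio.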